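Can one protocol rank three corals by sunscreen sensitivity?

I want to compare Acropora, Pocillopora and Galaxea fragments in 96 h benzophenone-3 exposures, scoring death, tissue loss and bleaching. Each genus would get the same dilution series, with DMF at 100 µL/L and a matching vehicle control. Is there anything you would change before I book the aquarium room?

Most people would clear the vehicle on those same three endpoints, which can miss a response to it. In *Montipora digitata*, DMF induces mesenterial filament ejection in a clone whose survival, tissue and colour show no detectable effect over 96 h at 15 times your dose. Ejection probably begins below your dose. Your genera may or may not share the response, so each would need checking.

With benzophenone-3 you can avoid the question. Add 12 mg/L to seawater and stir for a minimum of 48 h at 26.5 ± 1.5 °C. After at least an hour of settling, take the central 80% for dilutions. Change solutions at 48 h, and measure concentrations before and after use. Your top exposure will be limited by solubility.

Should you retain DMF, use as little as possible, equally across treatments, and give each genus both vehicle and seawater controls. Examine six fragments per group for ejection under a stereomicroscope at 96 h, alongside your existing endpoints.

For your ranking, I would use the stirred stock for all three genera.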